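A slice of mouse hippocampus can stain almost normally for a receptor's RNA after a conditional deletion, although many of its neurons have lost the receptor's currents. Positive cells probably mask their neighbours, and may suffice for normal behaviour. Recording from single cells uncovers the loss.

In yeast, a splicing mutant can grow normally on a marker that requires splicing, because a little product is enough. A less efficient reporter exposes it, although one that is too weak leaves both strains nearly blank on gels. In each case, the outcome looks complete long before the underlying function is.

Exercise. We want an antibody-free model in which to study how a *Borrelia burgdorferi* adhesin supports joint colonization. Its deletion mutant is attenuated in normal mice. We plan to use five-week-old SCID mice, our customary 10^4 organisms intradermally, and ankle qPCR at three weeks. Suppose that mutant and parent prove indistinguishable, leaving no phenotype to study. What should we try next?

Solution. We would be judging a component by an end result that may demand very little of it. Ankle burden resembles the stain or the yeast colony: given a large start in a permissive host, even a poor colonizer can draw level, probably because numbers stop rising. We might abandon a usable model, believing that the adhesin matters only against adaptive immunity.

A tie at one dose does not show that. Finer measurement helps with the neurons, but it cannot help if burdens really have converged, so follow the yeast example and weaken the input. Test both strains in SCID mice at 10^3 alongside 10^4. Avoid going so low that the parent infects erratically or nears the detection limit. If a dose separates the strains, confirm it in about ten fresh animals per group, include a complemented mutant, and report both doses.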